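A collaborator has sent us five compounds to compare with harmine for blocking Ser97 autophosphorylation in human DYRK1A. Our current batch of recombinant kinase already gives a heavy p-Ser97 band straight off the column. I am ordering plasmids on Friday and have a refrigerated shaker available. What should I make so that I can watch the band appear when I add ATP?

A p-Ser97 band records a single event during folding, which appears to depend on earlier activation-loop tyrosine phosphorylation. You must therefore delay that event while supplying its prerequisite.

Order the phosphomimetic Y319E in a cold-shock vector. Y319D also works, whereas Y321E and Y321D aggregate. Set your shaker to 6 °C, induce the E. coli with 1 mM IPTG for 24 hours, and keep the purification cold. Expect a faint band that strengthens after two hours with 100 µM ATP at 37 °C. Wild type will not give that rise, whether you express it cold or strip it with phosphatase.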